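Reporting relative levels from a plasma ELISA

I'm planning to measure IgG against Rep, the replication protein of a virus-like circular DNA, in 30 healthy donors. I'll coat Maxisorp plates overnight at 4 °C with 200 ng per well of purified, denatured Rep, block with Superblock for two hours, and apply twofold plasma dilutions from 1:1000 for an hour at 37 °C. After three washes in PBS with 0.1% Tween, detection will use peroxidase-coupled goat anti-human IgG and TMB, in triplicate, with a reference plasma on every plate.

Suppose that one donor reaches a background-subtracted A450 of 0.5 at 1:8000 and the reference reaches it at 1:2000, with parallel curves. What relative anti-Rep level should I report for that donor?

Report that donor's anti-Rep IgG level as four times the reference, or 400 arbitrary units if you assign the reference 100.

The donor's plasma gives the same signal when diluted four times further, so the ratio is 8000/2000 = 4. Parallel curves mean that this ratio holds across the working range and does not depend on your choice of 0.5 as the readout.

Could nonspecific sticking of IgG account for the difference? It would have to supply a substantial part of the signal, and it is mainly troublesome in concentrated plasma. At 1:8000, total IgG is only roughly 1 μg/mL. In blocked, Tween-washed wells, that should contribute little beside an absorbance of 0.5 above background, and it is very unlikely to produce a shift of two full doubling dilutions.

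Calculate each donor's value against the reference on the same plate, using the triplicate means, and describe the results as relative IgG binding to denatured Rep. For this donor, that is a half-unit absorbance titer of 8,000 and a relative level of 4.0.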